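Why can extra plasmid fail to improve expression in primary blood vessel cells? The cells probably recognise the DNA as foreign and mount an immune response that suppresses the introduced gene. What looks like an inherent limitation would then be a reaction to the procedure, a possibility whenever the sample is alive.

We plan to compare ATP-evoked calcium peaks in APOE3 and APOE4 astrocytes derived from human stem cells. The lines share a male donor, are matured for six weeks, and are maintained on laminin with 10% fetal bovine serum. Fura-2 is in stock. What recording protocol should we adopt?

Imaging normally involves a last-minute change of solution, to which cells may react as they do to any other intrusion. Here the provocation would be a removal rather than added DNA, so the remedy is to keep the missing ingredient present.

In immortalized astrocytes, 2-5 minutes without serum raises APOE3 peaks to APOE4 levels, hiding a roughly 2.5-fold difference, probably through lipoprotein loss. A similar false negative in our cells is only a suspicion, so test both baths.

1. After loading, wash and rest cells for 20-30 minutes in buffered medium with 10% serum.
2. Record in it, including serum in the 100 µM ATP.
3. Separately, record coverslips after five serum-free minutes, and others after five further minutes back in serum.
4. If withdrawal reversibly narrows the genotype gap, keep serum in all routine recordings.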